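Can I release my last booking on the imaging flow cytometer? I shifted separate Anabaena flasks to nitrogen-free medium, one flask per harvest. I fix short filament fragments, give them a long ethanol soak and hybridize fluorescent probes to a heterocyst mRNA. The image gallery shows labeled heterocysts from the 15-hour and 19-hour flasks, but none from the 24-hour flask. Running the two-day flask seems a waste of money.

Keep the booking. Heterocysts prepared this way can lose signal around one day and regain it around two, probably because the fresh envelope excludes probes and later loosens. Separate flasks and a cytometer do not change that. The evidence for the timing is narrow, so add intermediate harvests if you can.

Classify cells by pigment and brightfield envelope thickness before viewing probe signal, since late positives may be mature cells and should not automatically be gated as new proheterocysts. Report the labeled fraction per class, and test access at 24 hours with a ribosomal RNA probe.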